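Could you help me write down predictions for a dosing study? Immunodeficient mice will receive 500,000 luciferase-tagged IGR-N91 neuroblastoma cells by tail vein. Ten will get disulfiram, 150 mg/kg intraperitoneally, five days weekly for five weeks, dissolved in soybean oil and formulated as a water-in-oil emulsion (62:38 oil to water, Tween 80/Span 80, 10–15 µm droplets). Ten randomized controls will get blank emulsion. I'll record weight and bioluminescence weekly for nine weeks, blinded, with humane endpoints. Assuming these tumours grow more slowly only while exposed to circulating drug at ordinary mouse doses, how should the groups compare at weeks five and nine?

The prediction depends first on whether the drug leaves the oil. Disulfiram is lipophilic, and a water-in-oil emulsion can form a peritoneal depot, so absorption could be slow or incomplete. However, 150 mg/kg, about 3 mg per 20 g mouse, is a generous dose, and absorbing only a third would still deliver an ordinary 50 mg/kg. The drug is already dissolved, tissue uptake and metabolism continually draw it out, and soybean oil is itself gradually cleared. With repeated dosing, slow release mainly smooths exposure. Near-total trapping would be needed to abolish the effect, which is unlikely.

The opposite possibility is that accumulated depot keeps working after dosing stops. A tail of days is plausible, but maintaining effective levels for four more weeks would require very slow release, given how rapidly freed disulfiram is metabolized. A short tail would only delay regrowth. Retained oil could also mask weight loss, so body condition should be recorded alongside weight.

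At week five, treated mice should therefore have lower bioluminescence than controls, probably still rising but along a shallower slope. Soon afterwards, their tumours should resume roughly the control growth rate. At week nine, both groups should have higher signals, with the treated group still lower by about the same fold difference, giving parallel curves on a log scale. For illustration, two doublings lost during treatment would leave a roughly fourfold gap at both times. The gap would narrow if control tumours plateau or the most burdened controls reach humane endpoints first.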